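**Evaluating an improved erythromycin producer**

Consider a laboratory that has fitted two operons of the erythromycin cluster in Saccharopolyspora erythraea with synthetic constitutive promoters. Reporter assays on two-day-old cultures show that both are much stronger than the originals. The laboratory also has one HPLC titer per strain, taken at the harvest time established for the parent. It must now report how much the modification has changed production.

A ratio of those titers could record an improvement as a loss. Replacement promoters may postpone production and extend it by days, leaving the new strain still accumulating product after the parent has finished. Strong reporter activity on day two says little about when expression began. Evidence for such delays comes from a narrow Streptomyces setting, so their presence and size must be checked here.

Grow each strain in triplicate. Measure dry biomass and each erythromycin congener every 12 h for at least 96 h, adding samples between 12 and 30 h. Bracket onset between the last negative and first positive samples. Above all, continue until production plateaus, and calculate the ratio using each strain's own best harvest.

At the same times, assay native and synthetic promoter reporters in the production host and medium. Specific activity is (sample activity − promoterless activity) / dry biomass. Confirm cluster expression by measuring RNA.

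Finally, assess balance using single replacements and pairs of unequal strength. Two strong promoters may yield less than one strong promoter with a moderate partner.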